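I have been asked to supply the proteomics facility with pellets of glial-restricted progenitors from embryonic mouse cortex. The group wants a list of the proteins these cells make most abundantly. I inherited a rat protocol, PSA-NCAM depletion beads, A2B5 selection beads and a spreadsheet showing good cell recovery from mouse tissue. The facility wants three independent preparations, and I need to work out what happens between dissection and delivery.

The spreadsheet tells me how many cells came through, but I need to know what they are. In E15 rat dorsal telencephalon, this selection yields about four neurons for every other cell. If mouse is similar, my abundant proteins will mostly come from neurons. Repeating the selection would simply recover them again.

I cannot assume the rat proportion applies, and the evidence behind it is slim, so I will run a pilot.

1. I will sort as written and stain a sample for βIII-tubulin. Total cells multiplied by the unstained fraction gives my approximate progenitor yield. If neurons are absent, I can pellet fresh cells.
2. Otherwise, I will use the neurons' weak attachment and poor survival to remove them. This is the step that determines purity. The cells go onto fibronectin/laminin at 37°C in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF for about seven days. I will passage twice, discarding loose cells. Serum would induce astrocytes, and using PDGF-AA in place of bFGF would preserve the wrong population.
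3. I will restain a sister culture, looking for zero neurons in 300 cells, and consider a third passage if it fails.
4. I will check against the rat profile, which is positive for A2B5, nestin and Sox2 and negative for Olig2, PDGFRα, NG2, O4, CD44 and GFAP.
5. Since stem cells could pass that check, I will differentiate spare wells for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.
6. I will rinse and harvest all three preparations on identical schedules.

My report will say the cells were expanded in culture, since their proteome may shift during that week.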